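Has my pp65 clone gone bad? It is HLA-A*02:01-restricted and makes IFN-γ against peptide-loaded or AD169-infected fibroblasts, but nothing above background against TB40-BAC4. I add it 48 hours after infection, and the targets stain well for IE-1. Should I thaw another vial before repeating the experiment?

Your controls show that the clone works, so suspect poor presentation. At that time point, TB40-BAC4 can escape pp65 recognition without US2, US3 or US6, even in IFN-γ-pretreated cells. Its US11 probably suffices, whereas AD169 supplies enough pp65 to be seen anyway, making it a poor guide. Keep your controls, assay supernatants neat, and test earlier addition, virus dose and different effectors one by one using a single stock. Do check, because results across labs are mixed, and engineered T cells present throughout infection can respond to clinical-like strains.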